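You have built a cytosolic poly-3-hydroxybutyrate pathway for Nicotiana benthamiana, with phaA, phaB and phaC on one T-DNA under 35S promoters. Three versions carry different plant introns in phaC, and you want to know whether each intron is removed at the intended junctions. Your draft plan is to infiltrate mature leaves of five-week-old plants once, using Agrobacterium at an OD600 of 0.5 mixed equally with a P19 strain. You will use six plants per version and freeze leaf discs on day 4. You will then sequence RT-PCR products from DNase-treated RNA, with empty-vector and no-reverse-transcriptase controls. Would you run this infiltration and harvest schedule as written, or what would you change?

It helps to start with what the measurement asks of the leaf. You need enough phaC transcript to amplify and read across a junction. You do not need much polymer, or equal expression from the three versions, so many things that would spoil a yield comparison matter little here.

The pathway itself deserves a thought, because it draws on cytosolic acetyl-CoA, which the plant needs for sterols and other products. That can hamper growth when expression continues through development. Your leaves are already mature, however, and will express it for only a few days. Even if a correctly spliced version causes somewhat more stress, that is unlikely to move a splice junction or leave you without usable RNA. Day 4 falls within the usual period of strong expression, and your bacterial density is ordinary.

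Next, consider what all three versions share. P19 binds small RNAs to suppress silencing and is not expected to choose splice sites. Strong 35S expression may leave some transcript unprocessed, and Agrobacterium can make a little RNA from the construct itself. Your no-reverse-transcriptase control would miss that bacterial RNA, since it tests for DNA. But bacteria cannot remove these introns, so they could only contribute an unspliced product. That would complicate a measurement of splicing efficiency, but it cannot imitate a correctly joined sequence.

Finally, leftover plasmid is covered by the DNase treatment and its control, while the empty vector reveals products amplified from the plant's own RNA. Sequencing shows the exact junction, including small shifts that a gel would hide. Six plants per version are ample to show that it is reproducible.

Run the infiltration and harvest as written, with one infiltration and discs frozen on day 4. I am confident this schedule will show whether each intron is removed at the intended junctions.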